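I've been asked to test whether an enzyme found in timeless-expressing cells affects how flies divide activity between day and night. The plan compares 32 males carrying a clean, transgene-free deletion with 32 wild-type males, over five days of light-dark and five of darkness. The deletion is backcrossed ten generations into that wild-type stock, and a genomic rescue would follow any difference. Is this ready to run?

Genetic background is the obvious worry, but the backcrossing and planned rescue cover it.

What makes me pause is that I'm comparing a manipulation with its absence. When a manipulation adds material, the mere load can produce effects that get credited to its identity. In clock cells, driving even an unrelated protein with tim-Gal4 can shift day/night activity with period and rhythm strength intact. Such experiments need unrelated proteins for comparison, since parental controls make no driven protein.

But that problem requires something extra to be expressed, and this deletion carries no transgene. There is no load for a lacZ cross to match, so wild type is the right comparison. I'll record both groups together as planned, calculate (day − night)/(day + night) activity for each fly, and analyse the two lighting conditions separately.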